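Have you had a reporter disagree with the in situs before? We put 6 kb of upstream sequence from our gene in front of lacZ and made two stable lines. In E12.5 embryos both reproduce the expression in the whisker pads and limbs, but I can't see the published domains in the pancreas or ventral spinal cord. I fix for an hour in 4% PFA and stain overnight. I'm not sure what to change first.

Reporters often disagree with in situs, but I'd change how you stain before touching the construct. Whisker pads and limbs are near the surface, while both missing domains are deep, and by E12.5 X-gal penetrates an intact embryo poorly. An hour in 4% PFA also costs enzyme activity, especially at room temperature, so weaker domains could vanish.

With the next litter, cut the trunk into roughly 1 mm transverse slices and, from other embryos, dissect out the stomach, pancreas and duodenum together. Fix for 20 to 30 minutes on ice in 0.2% glutaraldehyde with 2 mM MgCl2 and 5 mM EGTA. Include 0.02% NP-40 and 0.01% deoxycholate in the washes and stain, and incubate overnight at 37°C and pH 7.3 to 7.5. Put a limb in each well as a positive control, and process wild-type littermates alongside, since gut can give background. Staining cryosections is a good alternative if you want to identify the cells. Sectioning your already stained embryos is less useful, as a blank interior could just mean the substrate never arrived.

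If the domains appear, the problem was technical. If they stay blank while the limb turns blue, run in situs for lacZ and your gene on adjacent sections. Finding both transcripts means the enzyme stain is too insensitive, while finding neither should send you back to the staging, your probe and the published pattern.

Endogenous RNA without lacZ RNA would suggest that your 6 kb lacks the pancreatic and neural enhancers. That is quite plausible, as enhancers often lie in introns, downstream or much further away. Two independent lines with the same gaps make an integration effect unlikely, so I wouldn't make more with this construct. Instead, look for conserved regions with open chromatin in those tissues and test them with a minimal promoter in E12.5 founder embryos. If you mainly need a faithful reporter, go to a BAC or a knock-in.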